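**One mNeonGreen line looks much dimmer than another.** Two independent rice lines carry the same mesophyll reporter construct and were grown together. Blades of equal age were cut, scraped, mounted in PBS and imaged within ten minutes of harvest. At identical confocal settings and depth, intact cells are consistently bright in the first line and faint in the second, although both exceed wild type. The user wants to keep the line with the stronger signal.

Differences like this commonly arise because independent transformants vary in insertion site, copy number or silencing, and so accumulate different amounts of reporter. That ordinary reading applies here.

Faint mNeonGreen would be misleading in rice blades that had been fixed and cleared in ClearSee. The protein survives that treatment poorly, even with surface scraping or a night in fixative, so a strongly expressing plant can appear weak. These blades went straight from the plant into buffer and onto the microscope. They met neither fixative nor clearing solution, so that loss cannot have occurred.

Continue with the normal comparison. Outline intact mesophyll cells at a common depth, confirm that no pixels are saturated, and measure their mean intensity. Subtract the mean from equivalent wild-type cells to allow for autofluorescence. Average the corrected values within each plant, and compare the lines using plants as replicates. Keep the brighter line, provided that it grows normally and shows the expected expression pattern. The preparation needs no change.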